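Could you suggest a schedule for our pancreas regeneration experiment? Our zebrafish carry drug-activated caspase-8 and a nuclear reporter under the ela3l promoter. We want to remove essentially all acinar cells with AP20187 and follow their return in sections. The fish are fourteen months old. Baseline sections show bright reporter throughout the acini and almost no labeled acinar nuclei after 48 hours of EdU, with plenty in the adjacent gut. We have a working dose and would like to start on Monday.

Go ahead on Monday. The start date matters when a tissue is still proliferating rapidly, as the larval pancreas does until about seven days after fertilization. Immature cells then probably switch on the transgene after washout, escape, and regrow early, so you would wait for proliferation to fall. Your fish are adults, and their EdU labeling shows that this growth has already subsided. Waiting would gain you nothing. Use your working dose alongside vehicle-treated siblings, confirm the loss by nuclear counts once debris has cleared, and follow recovery as usual.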